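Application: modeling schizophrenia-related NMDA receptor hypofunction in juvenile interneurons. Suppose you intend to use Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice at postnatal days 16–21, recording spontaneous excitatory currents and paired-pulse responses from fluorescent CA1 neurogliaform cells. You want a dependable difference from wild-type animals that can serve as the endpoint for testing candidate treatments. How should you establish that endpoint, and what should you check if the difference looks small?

The first thing to check is whether each fluorescent cell has lost its NMDA current. At stratum lacunosum-moleculare inputs in this cross, only about a quarter lose all of it. Another quarter have NMDA/AMPA ratios between 0 and 1, and about half escape, staying above 1. Cells below 1 have more frequent spontaneous AMPA events than escapers or reporter-negative cells, along with larger events and lower paired-pulse ratios than wild-type cells. Pooling dilutes the phenotype, and a treated group that happens to contain more escapers could look rescued. Incomplete recombination may underlie the escape, though lineage could also play a part. The procedure is the same either way.

1. Calibrate with about 15 labeled mutant cells from several animals, plus controls matched for age and lineage. The controls should give a clear lower limit for the ratio.

2. With inhibition blocked, collect your endpoint first. Then measure peak evoked AMPA current at −70 mV, add 5 μM DNQX, and measure peak NMDA current at +50 mV with the stimulus unchanged. Divide NMDA by AMPA.

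3. Repeat this in every experimental cell, treated or untreated, and analyze cells below and above 1 separately.

4. Confirm that cells below 1 have small or absent NMDA currents under comparable stimulation. Larger AMPA currents also lower the ratio, which matters especially if a treatment changes them.

5. Use escapers as within-slice controls. A ratio above 1 can conceal partial loss, so also record reporter-negative neurogliaform cells in mutant slices and keep the wild-type animals.

6. Compare the three control groups. If they agree and only cells below 1 differ, that supports a cell-autonomous effect. If they disagree, consider partial loss, network effects or lineage differences.

Budget about twice the usual recordings, and define your treatment endpoint in the cells with confirmed NMDA current loss.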